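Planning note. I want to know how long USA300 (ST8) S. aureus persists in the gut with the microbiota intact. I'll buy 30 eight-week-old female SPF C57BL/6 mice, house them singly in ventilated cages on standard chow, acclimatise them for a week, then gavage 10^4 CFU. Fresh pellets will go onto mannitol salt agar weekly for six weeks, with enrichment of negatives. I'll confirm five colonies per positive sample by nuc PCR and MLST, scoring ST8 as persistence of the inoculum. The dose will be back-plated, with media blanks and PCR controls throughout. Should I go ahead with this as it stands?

My dose is small for an intact gut community, and the strain may disappear quickly. That would still answer my question, though, and antibiotic pretreatment would defeat its purpose. Enrichment helps with low shedding. Coprophagy could prolong carriage, but it is normal mouse behaviour, and single housing already stops animals from reseeding one another.

What I have assumed without checking is that the mice arrive free of S. aureus. SPF only excludes the organisms on the supplier's list, and S. aureus is often tolerated. Breeding colonies can carry it stably, passing it from mother to pup, so all thirty animals could share a resident strain. My blanks and PCR controls would look perfect, and I have no sample from before gavage.

Does MLST rescue me? It would distinguish most resident lineages, although a resident ST8 would be scored as my inoculum. The likelier error runs the other way. If a resident outnumbers USA300 a hundredfold, five picks will usually miss my strain, and I will record clearance while it is still there. Such a resident could also compete for the same niche and really shorten carriage. Typing afterwards cannot untangle that.

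The plates have a related weakness even without resident S. aureus. Mice commonly carry other salt-tolerant staphylococci, including mannitol fermenters such as S. xylosus. The nuc PCR would reject them correctly, but they could use up my five picks, and a crowded plate would never be sent for enrichment as a negative. USA300's methicillin resistance gives me an easy way to suppress much of that background.

I won't start quite as written. I'll order from a colony that excludes S. aureus and verify this by enrichment of pellets and nasal swabs during acclimatisation, dosing only negative mice. I'll also add cefoxitin to the recovery plates, at a level that recovers my inoculum fully. These particular mice might have been clean anyway, but I'm confident the risk justifies both changes.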